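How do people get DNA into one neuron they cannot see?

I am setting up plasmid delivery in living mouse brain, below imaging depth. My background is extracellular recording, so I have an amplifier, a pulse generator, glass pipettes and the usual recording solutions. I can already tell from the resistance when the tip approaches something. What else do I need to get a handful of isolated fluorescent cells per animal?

The biggest thing is to borrow the patch clampers' internal solution. Your usual saline or artificial cerebrospinal fluid will find cells perfectly well, yet you could go through many mice without labelling one. Nothing on the oscilloscope would alert you, and saline's success in tadpoles is no guarantee here.

The recipe, in mM, is 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP and 0.4 Na-GTP, with pH 7.3 and 290 mOsm. Mix in DNA at 50–300 ng/µl, plus dye for spotting clogs, and filter it.

Creep forward under 15 mbar until resistance is steadily up by 8–10%. Going further is unnecessary. Take the pressure off, avoid suction, and wait a minute or two for spikes. Silence could just mean a quiet neuron, so try single 2–5 ms pulses of 10–200 nA before giving up. Once it fires, give about a second of −12 V, 0.5–2 ms pulses at 50 Hz.

The solution advice has little independent confirmation, so section two or three brains after 4–7 days. Anyone whose saline protocol already labels cells in their preparation can keep it.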